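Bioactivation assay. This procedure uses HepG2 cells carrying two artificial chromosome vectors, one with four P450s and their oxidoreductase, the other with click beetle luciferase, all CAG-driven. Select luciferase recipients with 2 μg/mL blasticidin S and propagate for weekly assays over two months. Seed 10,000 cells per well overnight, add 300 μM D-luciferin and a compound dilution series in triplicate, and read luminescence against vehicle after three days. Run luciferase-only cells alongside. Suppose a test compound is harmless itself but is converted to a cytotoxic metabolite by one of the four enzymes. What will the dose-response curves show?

Your readout depends on living cells supplying ATP to luciferase, while only the P450 line can make appreciable metabolite. The comparison holds as long as the enzymes remain present and active.

Two months of passaging could allow vector loss or silencing, and blasticidin selects only for the luciferase vector, so bright cells do not guarantee P450 activity. However, artificial chromosomes segregate with their own centromeres and generally maintain CAG-driven expression well. Erasing the difference would take loss of most of the activity, whereas modest drift is more likely. A probe substrate assay early and late would measure it.

The additions could also have side effects. Residual blasticidin could inhibit translation, but these cells are resistant and it is diluted or removed at seeding. Luciferin is present for three days, but it is well tolerated at 300 μM, is shared by every well and is not an expected strong P450 inhibitor. If your solvent is DMSO, it can inhibit P450s, particularly CYP3A4, but at around 0.1% it should only trim the activity. None of these is likely to hide bioactivation.

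You should see a dose-dependent fall in luminescence in the P450 cells, while the luciferase-only cells stay near 100% of their vehicle. The latter may dip at high doses if the low endogenous metabolism of HepG2 produces some metabolite, but the P450 curve will lie clearly to the left. That separation indicates bioactivation by the introduced enzymes, without identifying which of the four is responsible.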